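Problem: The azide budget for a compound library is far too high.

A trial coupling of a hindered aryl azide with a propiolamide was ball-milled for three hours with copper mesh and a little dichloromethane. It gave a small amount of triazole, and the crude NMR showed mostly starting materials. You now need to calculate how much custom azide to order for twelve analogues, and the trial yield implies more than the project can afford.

An order based on that trial could be several times too large, because brief milling without a reductant can badly understate what mesh delivers. Repeat it with 1.0 equivalent of sodium ascorbate, even though the copper is metallic. This can roughly triple the early yield, and longer milling may double it again. Using azide checked for stability and free of sodium azide, mill at 30 Hz with and without ascorbate. Measure conversion against an NMR internal standard at 3, 6 and 8 h. Few substrates support this advice, so budget from your own new isolated yield.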